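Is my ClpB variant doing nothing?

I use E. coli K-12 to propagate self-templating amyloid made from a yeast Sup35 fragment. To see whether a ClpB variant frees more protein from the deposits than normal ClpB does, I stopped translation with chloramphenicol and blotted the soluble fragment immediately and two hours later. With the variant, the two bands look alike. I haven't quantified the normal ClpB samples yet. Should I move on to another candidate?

**Best answer:** Quantify those controls first. Amyloid keeps capturing monomer without translation, so the soluble pool may normally fall, and a steady band could conceal extra release. Calculate R = soluble after / soluble before in replicate cultures. Require the variant's R to be significantly above normal ClpB's, even if it never exceeds 1. Then require that inhibiting ClpB significantly lowers the variant's R, restoring the decline and showing that capture still works. This reasoning comes from limited yeast evidence, so establish your own baseline and verify that your ClpB inhibition works.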